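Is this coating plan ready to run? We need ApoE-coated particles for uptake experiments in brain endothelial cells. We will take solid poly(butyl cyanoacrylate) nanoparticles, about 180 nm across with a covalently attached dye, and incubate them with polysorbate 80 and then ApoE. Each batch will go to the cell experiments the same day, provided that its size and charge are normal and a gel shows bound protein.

**Best answer:** Most people would ask whether leaking dye could pass for particle uptake, but yours is covalently attached.

More interesting is that batches are approved on appearance when their job comes later. That flatters a preparation whenever a treatment preserves the visible sign while something essential fails. A trace of a soap-like additive, for example, can hold a thawed protein's light scattering steady although nearly all of it has become insoluble.

Your coating sequence does mislead with siRNA polyplexes, which are polymer and RNA held together by opposite charges. They can look normal and bind extra ApoE yet stop entering cells, possibly because they come apart in medium. Those should receive ApoE directly.

Your particles, however, have a solid polymer core, with no loose electrostatic assembly to disturb. Solid nanoparticles are the very carriers for which polysorbate precoating is well established. Add the polysorbate, add the ApoE, and run the experiment as written.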